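Ultracentrifugation is meant to separate tiny membrane vesicles from fluorescent cargo that failed to load into them. In a small preparation, one spin can also remove nearly all the vesicles' signal, probably because few are recovered. A working carrier then looks useless.

Chemists clear protein from serum with acetonitrile before measuring metabolites. Unless they acidify first, signals can be weak and erratic, probably because protein-bound metabolites leave with the pellet. In both procedures, tidying up costs part of the thing being measured.

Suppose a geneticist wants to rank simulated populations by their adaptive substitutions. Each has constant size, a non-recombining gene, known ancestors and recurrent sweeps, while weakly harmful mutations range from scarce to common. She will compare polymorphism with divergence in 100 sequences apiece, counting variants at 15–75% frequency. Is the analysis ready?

Not yet, because her upper cutoff acts like the spin, and variants above it are the lost material. They record harmful mutations hitchhiking towards fixation alongside beneficial ones. The method subtracts expected non-adaptive changes from all changes, so this loss inflates the answer. Populations rich in hitchhikers could climb the ranking undeservedly.

She should let each population's regime set its window. If the ratio of protein-changing to silent variants is clearly higher below 15% than at 15–75%, hitchhiking is likely, and all unfixed variants at or above 15% belong in the count. Keeping more isn't always better, however. Similar ratios, with surplus protein changes above 75%, suggest competing beneficial mutations and favour her original window. Where purging of harmful mutations dominates, either can read low. She should present the ranking under both windows.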